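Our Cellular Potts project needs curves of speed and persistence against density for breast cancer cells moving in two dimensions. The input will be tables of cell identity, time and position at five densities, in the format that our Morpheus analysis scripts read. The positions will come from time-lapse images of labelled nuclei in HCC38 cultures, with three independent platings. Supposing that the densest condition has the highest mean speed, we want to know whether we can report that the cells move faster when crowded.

These coordinates will be recorded from living cells under a microscope. A speed-up needs repeating with connectivity enforced when it comes from unconstrained PersistentMotion in a 2D Morpheus simulation, where that setting reverses the trend. No simulation setting has any part in producing our tracks, whichever scripts read them. HCC38 cells are also known to become faster and more persistent with density in 2D culture, so we will use the ordinary track analysis.

First, we will convert positions to micrometres and frame numbers to minutes, and exclude the settling period after plating. We will check a sample of tracks against the images for linking errors, and end each track at division.

Second, we will count nuclei per unit area in each field, so that the curves use the density actually present during imaging.

Third, we will compute speed as displacement divided by elapsed time, using one fixed interval at all five densities. We will average by density within each plating and treat the platings as independent replicates.

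Fourth, we will obtain the directional autocorrelation by averaging the dot product of a cell's unit direction vectors separated by a lag τ. With the zero lag excluded, we will fit φ·exp(−τ/τp), where φ is the amplitude and τp is the persistence time. We will view each fitted curve over its data before accepting the value.

Fifth, we will plot speed and τp against measured density, showing each plating separately along with the mean. Both plots are needed, because a later model could match the speeds while missing the persistence.

Finally, if speed rises consistently across the platings, we will report that these cells move faster at higher density and adopt the two curves as the targets for our modelling.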